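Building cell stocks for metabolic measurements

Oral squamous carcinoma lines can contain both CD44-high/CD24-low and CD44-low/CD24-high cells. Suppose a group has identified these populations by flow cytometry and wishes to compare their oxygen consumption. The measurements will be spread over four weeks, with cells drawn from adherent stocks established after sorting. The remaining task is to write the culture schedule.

Begin by establishing which medium keeps both stocks alive and distinct. Sphere medium cannot be assumed to do so, because the enrichment it gives in suspension is largely selection. In transformed mammary monolayers, it fails to sustain sorted non-stem cells and allows stem-like cells to produce CD24-high epithelial cells by two weeks. Oxygen readings would then describe a mixture.

Those mammary fractions can remain stable for about a month when attached in equal parts DMEM and F12, supplemented with 10% foetal calf serum, 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone. Reports from other laboratories are mixed, so treat this as a candidate for oral cells.

Sort to greater than 99.5% purity and culture each fraction in every candidate for 14 days. Adopt the medium that best preserves viability, markers and morphology in both. Let measured growth determine passaging, and verify stem-like behaviour by serial sphere formation. Repeat CD44/CD24 staining weekly and with each oxygen measurement, using the parental line to place gates.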